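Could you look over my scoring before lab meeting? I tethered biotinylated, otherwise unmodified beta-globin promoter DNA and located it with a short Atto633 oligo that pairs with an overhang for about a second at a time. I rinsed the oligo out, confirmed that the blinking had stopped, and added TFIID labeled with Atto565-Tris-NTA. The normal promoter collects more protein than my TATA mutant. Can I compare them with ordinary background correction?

Dismissing these events as dye sticking would throw away usable data. That concern applies when the mapping dye, or possibly its bleached remnant, stays on DNA while labeled protein is present. Your Atto633 left with the oligo during the rinse, so there is nothing to cut off.

Go ahead as planned. Correct drift, choose a colocalization radius from your measured offsets, and score both promoters and DNA-free positions identically. Apply your background correction, then report each bound fraction with its uncertainty across independent chambers.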